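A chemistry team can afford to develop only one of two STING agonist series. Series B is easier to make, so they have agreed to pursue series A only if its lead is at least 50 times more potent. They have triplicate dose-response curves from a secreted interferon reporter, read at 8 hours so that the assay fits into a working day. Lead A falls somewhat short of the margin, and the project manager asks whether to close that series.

**1. Do these curves justify closing series A?**

They do not yet justify it. Reporter builds up in the medium, and an early reading favors whichever lead acts sooner. A slower lead's EC50 may still fall a hundredfold while its rival's barely moves, which could reverse the decision. Tight triplicates cannot expose this.

**2. What should the team measure?**

They should collect matched, complete curves at 8 and 24 hours, diluting far enough to capture that fall and confirming both early plateaus. For each lead, S = EC50(8 h)/EC50(24 h), and A's advantage changes by S_A/S_B. They should test its logarithm against zero across independent runs, adding times if it differs. They should also compare onset by following STING phosphorylation, normalized to a loading control, over several hours at each lead's 24-hour EC80.

**3. What if A clears the margin only at the later reading?**

Neither ratio is the true one. The team must report both and decide which exposure time its rule concerns. Other members of each series need their own check.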